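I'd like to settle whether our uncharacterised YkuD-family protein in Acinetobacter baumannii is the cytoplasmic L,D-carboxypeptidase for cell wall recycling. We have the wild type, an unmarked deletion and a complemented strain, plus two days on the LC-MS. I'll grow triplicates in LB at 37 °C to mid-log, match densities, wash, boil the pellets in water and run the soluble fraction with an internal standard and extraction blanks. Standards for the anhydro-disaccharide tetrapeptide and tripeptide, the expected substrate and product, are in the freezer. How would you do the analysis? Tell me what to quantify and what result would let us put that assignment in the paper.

A growing Gram-negative cell can recycle a substantial fraction of its wall each generation, while its soluble intermediates form small pools that turn over quickly. Blocking one step should therefore cause a large accumulation, but only where the material has no fast exit. Your disaccharide tetrapeptide has two: NagZ removes GlcNAc and AmpD releases the peptide, and neither needs the terminal D-alanine removed first. Both compounds matching your standards could stay scarce in the deletion even if your assignment is right.

The material should instead travel onward as free tetrapeptide, which Mpl can attach to UDP-MurNAc. MurF normally extends a tripeptide, so UDP-MurNAc-tetrapeptide is poorly cleared and is the likeliest compound to rise far above its wild-type background. UDP-MurNAc-tripeptide need not fall, because fresh synthesis also supplies it.

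Your preparation suits these targets. Boiling stops the enzymes and extracts polar metabolites, washing removes most shed fragments and medium, and density matching with an internal standard controls loading. Triplicates should resolve a severalfold change, and nine samples plus blanks and standards fit comfortably into two days.

I would acquire full scans with fragmentation and make UDP-MurNAc-tetrapeptide, neutral mass about 1122.30, the primary measurement. Alongside it, quantify the UDP-linked tripeptide and pentapeptide, the free tetrapeptide and tripeptide, and their anhydro-MurNAc and disaccharide forms. Use a method that retains very polar compounds, and report normalised peak areas across strains wherever you lack standards. Confirm from the fragments that the fourth residue is alanine.

Accumulation of tetrapeptide species in the deletion, reversed by complementation, would let you write that the protein is required for tetrapeptide trimming during recycling. It would leave an indirect effect possible, particularly since YkuD proteins often act as transpeptidases that alter the wall being recycled.

To name the enzyme, add one assay, incubating purified protein and its catalytic cysteine mutant with your tetrapeptide standard. If only the intact protein makes tripeptide, and its sequence lacks an export signal, publish the assignment with the metabolite data. Otherwise, report the genetic requirement and call the activity putative.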